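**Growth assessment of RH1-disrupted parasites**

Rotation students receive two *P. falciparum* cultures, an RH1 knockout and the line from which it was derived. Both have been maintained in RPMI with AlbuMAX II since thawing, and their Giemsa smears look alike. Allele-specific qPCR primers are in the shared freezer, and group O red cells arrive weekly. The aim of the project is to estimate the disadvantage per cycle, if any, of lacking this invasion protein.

1. **Compete the lines in both 10% human serum and 0.5% AlbuMAX II at the same time.** The routine medium alone can make a costly ligand knockout seem almost harmless. Use a shared RPMI base and compatible, non-immune serum.
2. Before mixing, acclimatize each line separately to each medium for two cycles. This limits the influence of the switch itself.
3. Start replicate wells with equal numbers of synchronized rings. Use fixed supplement lots and identical red cells and feeding, so that the arms are comparable.
4. Take DNA on day 0 and every second day through day 16. A steep decline may leave only the early samples usable.
5. Determine the knockout fraction p against known DNA mixtures, discarding unquantifiable readings because they distort the fit. The disadvantage is minus the slope of ln[p/(1−p)] against cycle.
6. State it for each medium, and test the cycle-by-medium interaction to see whether the slopes differ.
7. Verify with different serum, donor cells and an independent clone, since supplement dependence is documented too narrowly to predict RH1's behavior. Close agreement justifies AlbuMAX for later work.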